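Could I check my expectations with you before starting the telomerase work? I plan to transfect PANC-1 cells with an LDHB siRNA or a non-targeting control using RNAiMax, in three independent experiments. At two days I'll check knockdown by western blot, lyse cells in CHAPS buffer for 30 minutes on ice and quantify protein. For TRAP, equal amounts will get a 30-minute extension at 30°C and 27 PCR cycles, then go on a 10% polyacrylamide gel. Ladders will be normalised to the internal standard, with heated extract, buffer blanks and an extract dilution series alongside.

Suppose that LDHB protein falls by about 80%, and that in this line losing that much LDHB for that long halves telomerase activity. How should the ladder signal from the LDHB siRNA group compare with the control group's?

Let's imagine that the western shows good knockdown, the heated extracts and blanks are clean, the dilution series behaves, and we still get the wrong answer. Working backwards from the gel, we first reach the PCR. Telomerase products can plateau or compete with the internal standard, distorting a twofold difference. But our dilution series would show that. If half as much control extract gives about half the normalised signal, we know the assay can report the change we expect.

Going further back, both groups share the same lysis and transfection reagent, so we arrive at the siRNA sequence itself. It could silence partly matching transcripts that influence telomerase. Our controls can't see this, because the non-targeting siRNA has a different seed sequence and the western only reports LDHB.

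How large would that effect need to be? We are supposing that LDHB loss already halves activity, so an off-target effect would have to double the remainder to hide the drop, or halve it again to bring us to a quarter. Seed-mediated repression is common but usually modest for any one transcript, and it would need to hit something that limits telomerase within two days. Even an illustrative 20% shift either way would leave us at 40 to 60% of control. Nothing here points to a large effect. A second, independent siRNA would help when we come to attribute the change to LDHB, but the possibility doesn't alter our prediction.

So we should expect the LDHB siRNA group's normalised ladder signal to be about half the control's, using an extract amount within the linear range. We'll see the same six-base spacing with fainter bands, and the internal standard should be similar or slightly stronger. The knockdown lane should look much like a twofold dilution of control extract.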